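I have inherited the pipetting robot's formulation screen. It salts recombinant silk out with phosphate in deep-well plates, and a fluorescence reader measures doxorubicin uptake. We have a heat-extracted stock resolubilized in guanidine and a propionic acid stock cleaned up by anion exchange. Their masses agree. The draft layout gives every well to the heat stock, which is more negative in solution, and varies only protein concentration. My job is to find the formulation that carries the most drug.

This layout could omit the winner. The drug meets assembled spheres, whose exposed residues may differ from those of dissolved protein. Without a guanidine step, acid silk can start out less negative yet produce spheres with about double the negative zeta potential and one and a half to two times the uptake. A concentration series will change size, but I cannot expect it to close that charge gap.

I will therefore give each stock half the plate at matched concentrations, dispensing 100 µl silk into 1 ml of 2 M potassium phosphate, pH 8. After pooling replicates and washing, I will read sphere zeta potential in 10 mM NaCl and check porosity by electron microscopy.

Each loading well gets 1 mg spheres and 1 ml of 25 µg/ml drug overnight. A standard curve gives supernatant concentration C in µg/ml, so uptake is 25 − C µg per mg. Parallel rhodamine B wells should help separate charge from surface area.

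Support for the acid advantage is thin, so my own wells will decide.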